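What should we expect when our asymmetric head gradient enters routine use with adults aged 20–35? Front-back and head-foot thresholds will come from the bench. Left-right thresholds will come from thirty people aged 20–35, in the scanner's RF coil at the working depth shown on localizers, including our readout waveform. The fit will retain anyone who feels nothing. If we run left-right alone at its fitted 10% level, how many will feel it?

Dropping insensitive volunteers would bias the curve, but you're keeping them. The mention of a bench did make me pause, because thresholds can shift when carried to a different setup or population. The face-stimulating left-right axis can prove far more sensitive in the scanner, even when the others roughly agree. Probably this is because its threshold climbs steeply with age and footward displacement, about 20 mT/m per centimeter in one coil.

That error needs a gap between test and use, and your left-right data have none. They come from the scanner itself, at verified depth and the right ages, and the bench axes won't be running. Use the curve as fitted, and expect roughly one person in ten to feel it, within the fit's uncertainty.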